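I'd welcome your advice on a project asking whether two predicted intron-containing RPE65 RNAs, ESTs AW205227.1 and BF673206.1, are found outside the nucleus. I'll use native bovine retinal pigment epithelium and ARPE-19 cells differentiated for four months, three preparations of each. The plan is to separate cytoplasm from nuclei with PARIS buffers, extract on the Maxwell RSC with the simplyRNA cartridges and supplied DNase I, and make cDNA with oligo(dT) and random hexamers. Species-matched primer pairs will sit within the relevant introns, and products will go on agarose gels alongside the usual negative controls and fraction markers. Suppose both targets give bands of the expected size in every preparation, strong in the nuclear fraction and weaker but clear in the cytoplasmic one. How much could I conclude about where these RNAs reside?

Let's follow one of these RNAs. It starts in the nucleus, beside a gene carrying exactly the same primer sites. When we lyse the cell, a few nuclei may break and release DNA that would give an identical band. But most DNA pellets with the nuclei, and the remainder meets DNase during extraction. Enough surviving DNA to give a clear band would also give one without reverse transcriptase. Provided our usual negatives include that control for each fraction and it is blank, we can dismiss DNA.

Could the RNA itself move while we handle it? It waits through tissue collection or cell harvesting, then sits in detergent for several minutes before the spin. Cold, prompt handling slows decay and keeps most nuclei intact, though a soluble RNA can escape from damaged ones. This matters because endpoint PCR can turn a few percent of leakage into a visible band. Our fraction markers size that risk: a nuclear RNA, ideally including an unrelated unspliced transcript, should be scarce in the cytoplasm at comparable sensitivity. A histone blot alone would be less persuasive. Post-mortem damage could affect the bovine tissue, but would not explain agreement with freshly harvested ARPE-19 cells.

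Finally, our RNA is copied whether or not it has a poly(A) tail, because we include random hexamers. Primers within an intron then report that stretch of sequence, without telling us whether it belongs to a precursor, a retained intron or a separate RNA.

With clean negatives and well-separated markers, we can reasonably conclude that RNAs containing both sequences are enriched in the nucleus and also present at lower levels in the cytoplasm, in both systems. The gels do not establish their proportions, stability or full structure. For proportions, we would use RT-qPCR on equal cell equivalents against the nuclear RNA marker, and single-molecule FISH could confirm the location in intact cells.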